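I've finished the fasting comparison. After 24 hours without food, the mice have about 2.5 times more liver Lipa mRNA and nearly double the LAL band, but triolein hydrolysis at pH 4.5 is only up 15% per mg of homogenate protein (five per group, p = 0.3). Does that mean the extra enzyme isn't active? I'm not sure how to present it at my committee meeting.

No, these data don't show that the extra enzyme is inactive. With five mice per group, a 15% rise at p = 0.3 has a 95% confidence interval of roughly 15% down to 45% up. Activity could have risen moderately, though it seems to fall short of doubling.

First I'd check that the assay could detect a doubling, since triolein emulsions easily become limiting. Run a fed and a fasted homogenate at three protein amounts and two times, with and without 1 µM Lalistat 2 to isolate LAL's share. If you emulsify with phosphatidylcholine alone, try replacing a quarter of it with phosphatidylinositol. LAL needs negatively charged phospholipid for full activity, and without it other acid lipase activity in liver may partly mask a rise. Fasted liver also accumulates triglyceride, which can dilute your labelled substrate. Mix fed and fasted samples, and if the activities are less than additive, suspect dilution or inhibition. A 4-methylumbelliferyl palmitate assay on well-diluted homogenate is a useful cross-check.

Then requantify the blot against total protein, because housekeeping bands can shift with fasting. Liver mass and protein fall too, so calculate activity per whole liver if you have the weights.

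For the committee, show mRNA, protein and activity side by side, with individual mice and confidence intervals. You could say, "Fasting increased Lipa mRNA and LAL protein, without a proportional rise in measured acid lipase activity." Follow that with your planned checks, and note that homogenate activity measures capacity, so lysosomal lipid breakdown in the animal could still be higher.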